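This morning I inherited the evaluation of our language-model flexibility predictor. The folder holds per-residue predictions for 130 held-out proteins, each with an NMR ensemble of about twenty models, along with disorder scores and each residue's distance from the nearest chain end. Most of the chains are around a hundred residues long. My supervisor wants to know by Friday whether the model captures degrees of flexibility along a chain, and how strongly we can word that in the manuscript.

My first instinct is to correlate prediction with RMSD and partial out the two covariates provided. But would a program that only spots loops pass that test? It would, since an ordered loop in mid-chain still tends to vary more than the helix next to it. I need to make such a program the opponent.

So I'll turn PSIPRED calls into numbers: 3 for coil, 2 for strand and 1 for helix. The calls must come from sequence, because that is all our model sees. Only their order matters, and if I try all six orders, I'll choose on training proteins.

For the target, a global fit would let a swinging segment look flexible throughout. I'll instead fit ten residues at a time, slide along, and average each residue's RMSD across the windows it belongs to.

Each protein then gets a Spearman coefficient for our model, the rule, a disorder predictor and DynaMine (as 1 − S²). With just three levels, the rule is full of ties, so I'll average tied ranks and take Pearson's correlation of the ranks.

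Friday's answer hangs on the paired differences, d = ρ(model) − ρ(rule). I'll show the median correlations, median d and the Wilcoxon signed-rank p-value. Even established disorder and B-factor predictors can fail here, and a slightly better median may be noise. If I keep the partial correlation, secondary structure goes into it.

Readers also need to know what is attainable. I'll give CABSflex one model from each ensemble and score it the same way, expecting something near 0.7. That makes 0.6 very good and 0.7 excellent, and I'll count the share of proteins reaching each.

Last, I'll look for disulfides or cofactors behind any strongly negative scores, and plot methods against each other by protein to see whether a cross-validated blend is worth trying.

If we win, I can write that we rank local variability better than the rule. I can't claim sizes or rates of motion without something like relaxation data, since poorly restrained residues scatter too.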